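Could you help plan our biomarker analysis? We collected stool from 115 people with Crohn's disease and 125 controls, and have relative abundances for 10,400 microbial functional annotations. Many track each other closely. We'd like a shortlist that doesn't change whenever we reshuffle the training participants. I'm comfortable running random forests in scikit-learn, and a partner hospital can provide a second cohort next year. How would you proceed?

Most people would rank by SHAP, prune until accuracy peaks, and keep what all splits share. Yet a single missed cutoff disqualifies an annotation, and SHAP selections can agree so poorly that none remain, with no warning from AUC. I would start with averaged Gini importance, which tends to select more consistently.

1. Create ten train/test splits and record performance with all annotations as your baseline.
2. Train 20 forests inside each training set, giving each its own seed and held-out validation subset.
3. Average their normalized `feature_importances_` vectors. These total each annotation's sample-weighted reductions in the impurity 2p(1−p), with p being a node's proportion of patients.
4. Arrange the means from high to low and draw a line between the first and last. Retain annotations ranked above the point lying farthest below it. Don't preset a count, since anything from ten to a thousand may suit.
5. Retrain on what remains, for a maximum of five rounds, storing all lists and median AUCs. Expect the biggest cut first and little change after round two.
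6. At every round, list annotations chosen ten times, eight or more times, and at least once.
7. Provisionally take the round with the highest median AUC. If its list is very short, examine earlier ones. When patients are easily distinguished, informative annotations can disappear at no cost in accuracy.
8. Verify that the unanimous count flattens as you add splits and test AUC stays close to baseline. Don't trust a list from a weak classifier.
9. Confirm it in the partner cohort. Selection inflates validation AUC, and picking the round by test AUC makes that optimistic too.

Results elsewhere are mixed, so run SHAP through these same splits and compare selection frequencies before considering a switch. Gini's advantage concerns reproducibility and doesn't prove its markers truer. It also favors variables with many distinct values, so reassess if you add categorical clinical predictors.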